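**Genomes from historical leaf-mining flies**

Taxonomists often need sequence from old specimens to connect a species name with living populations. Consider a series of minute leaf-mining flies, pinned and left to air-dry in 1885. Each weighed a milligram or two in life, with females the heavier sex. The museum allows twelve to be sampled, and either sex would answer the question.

Picking the heaviest specimens assumes that DNA recovered follows DNA originally present. In very small dried insects, preservation appears to be the stronger influence. A larger body may stay damp and decay longer, and careful storage cannot reverse that damage. A fly of only 1 mg can nevertheless furnish a good genome after a century or two.

Favor the smaller sex, therefore, and direct most reserve sequencing to the larger. As a starting estimate:

Weak libraries = 0.1 × males + (0.33 to 0.5) × females.

Eight males and four females would call for two or three top-ups, compared with four to six for twelve females.

These fractions are borrowed from Drosophila, where evidence is modest and laboratories report mixed outcomes. Test them in leaf miners by sequencing shallowly and comparing insert length, mapped fraction and duplication between sexes from the same series. Reassign reads accordingly. After the main run, supplement genomes short of 10× depth or 80% breadth if unique molecules remain. Those that stay weak can often still be used by recording only the commonest base at each site.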